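Dear student,

A viability count is meant to tell you whether small spheres of cartilage have survived freezing. Thawing can kill their outermost cells, probably through an abrupt drop in surrounding protein, yet the count stays high because most cells lie inside. The damage shows later, as poor seams when the spheres fuse.

Any figure for a whole object can be nearly blind to one of its layers. Keep that in mind as we turn to your proposal.

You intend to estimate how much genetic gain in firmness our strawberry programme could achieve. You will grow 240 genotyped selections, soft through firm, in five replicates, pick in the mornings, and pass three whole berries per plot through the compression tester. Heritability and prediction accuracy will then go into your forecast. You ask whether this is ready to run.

You too would describe a layered object with one figure, letting one layer obscure another. Read skin for the sphere's surface and flesh for its core, except that you care about both, and a gene may move them in opposite ways. Your forecast could be too gloomy, discouraging selection that would have worked. This account remains a hypothesis, though compression can give lower heritability and accuracy than hand scoring, on the little evidence available.

Please make one addition before starting. After each berry leaves the tester, have assessors who trained together rub it for skin strength and squeeze it for flesh firmness, giving two scores from one to nine. Adjust each for assessor and date. Base your forecast on those two traits unless the tester is their equal in both heritability and prediction.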